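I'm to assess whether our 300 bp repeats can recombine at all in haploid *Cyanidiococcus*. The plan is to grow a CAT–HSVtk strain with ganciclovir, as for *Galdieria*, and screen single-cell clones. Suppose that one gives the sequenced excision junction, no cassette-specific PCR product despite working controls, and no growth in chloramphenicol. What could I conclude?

The selection is borrowed from another genus, and a borrowed drug may leave unwanted cells dividing, so that rare ones get buried. Ganciclovir does only slightly inhibit marker-bearing *Cyanidiococcus*, for reasons unknown. Efficient recovery there takes 5-fluoro-2′-deoxyuridine at 10 µg/mL, and an empty ganciclovir screen would say little.

But weak killing misleads by hiding recombinants, and my supposed result has one in hand. Poor enrichment may make that clone hard to find, but it can't fake a junction or the absence of the cassette. I'm asking only whether excision is possible, and none of that evidence depends on how well the drug worked.

I'd take the result at face value: these repeats can recombine, and this clone is marker-free. I'd freeze it and use it, without repeating the selection under another drug.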